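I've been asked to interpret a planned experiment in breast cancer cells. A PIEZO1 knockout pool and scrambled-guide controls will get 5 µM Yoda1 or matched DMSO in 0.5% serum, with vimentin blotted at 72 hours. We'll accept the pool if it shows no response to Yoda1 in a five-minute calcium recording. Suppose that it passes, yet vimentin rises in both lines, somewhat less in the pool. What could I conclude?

The obvious objection is that low serum alone might raise vimentin, but the DMSO wells spend the same three days in it.

What bothers me more is that the control is certified over minutes and then relied on for days. A quick assay shows that a compound's immediate action needs its target. Given longer, the compound may find other routes to the endpoint. The assay can also overlook a minority of cells that still have the target.

Here the calcium trace is the certificate, and vimentin lies well beyond what it covers. If I credited the whole rise in controls to PIEZO1, I could overstate the channel's role. If I declared the knockout a failure, I might throw out good cells. Even "off-target" would be premature, since functional cells in the pool could supply the residual.

So I could say only that this pool retains part of the response. Yoda1's slow effects often vanish with PIEZO1, even at four days, but they can persist when the calcium response is gone. Labs differ, and I need to check our cells.

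I'll run both lines together in at least three independent experiments, genotyping the pool and repeating the calcium test at each passage. I'll add SERPINE1 mRNA at 3 hours, since early transcripts and late proteins needn't agree. For each, I'll divide the log fold change over vehicle in the knockout by that in controls, and report this retained fraction with its uncertainty. PIEZO1 gets credit only for what its removal eliminates. Before calling the rest off-target, I'll need to see it survive in validated null clones.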